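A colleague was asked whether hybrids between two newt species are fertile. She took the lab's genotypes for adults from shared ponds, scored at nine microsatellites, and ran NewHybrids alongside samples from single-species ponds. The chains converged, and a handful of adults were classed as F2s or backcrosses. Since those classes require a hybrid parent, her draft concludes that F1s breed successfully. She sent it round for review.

Separate species can carry microsatellite alleles of identical length through recurrent mutation, and with nine loci this can make something like one pure animal in ten look hybrid. The draft therefore needs to show that any hybrids exist before discussing their fertility. Convergence does not show that.

I would first ask her to simulate both parental classes, F1s, F2s and backcrosses from pure ponds near and far, then classify them with her original settings. The fraction of parentals miscalled, multiplied by the number of adults tested, is the count expected from error alone. She needs her own figure, as my rough one rests on little evidence. If her handful falls within its uncertainty, hybridization is unestablished.

She should then check each newt in Structure with K = 2, and repeat the runs on subsets and with references removed. Calls that change are unreliable. Calls lacking Structure's support remain open, since it overlooks some true hybrids.

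The fertility claim should come out until genome-wide SNPs confirm mixed ancestry. For now, she can report putative hybrids.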